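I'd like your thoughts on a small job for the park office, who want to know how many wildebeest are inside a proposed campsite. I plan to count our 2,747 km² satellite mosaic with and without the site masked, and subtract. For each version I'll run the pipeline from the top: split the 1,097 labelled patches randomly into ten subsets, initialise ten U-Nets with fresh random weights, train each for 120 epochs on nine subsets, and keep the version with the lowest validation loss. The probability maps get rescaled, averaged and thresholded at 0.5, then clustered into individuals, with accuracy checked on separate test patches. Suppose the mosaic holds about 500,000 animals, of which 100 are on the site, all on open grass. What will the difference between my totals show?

Subtraction works when everything outside the mask is counted identically both times. A fixed detector has that property, so I need to ask whether this pipeline does. Here each total comes from new data splits, new starting weights and newly selected checkpoints, which means I would be comparing two slightly different detectors across the whole mosaic.

Averaging ten networks does steady the result, and I would expect either total to be a reasonable regional estimate. But the campsite holds 100 out of 500,000 animals, or 0.02%. To recover that to within about 20 animals, the two runs would have to agree elsewhere to about 0.004%. Many faint or crowded animals and animal-like bushes will sit near the 0.5 threshold, and a small shift in calibration moves them across it together, so those errors do not simply cancel. As a rough estimate, retrained ensembles might differ by several tenths of a percent to a few percent, which means thousands of animals. Even agreement to 0.1% leaves a discrepancy of 500, five times the signal. Both runs could still score almost identically on the test patches.

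I also wonder whether the mask's artificial edge could disturb nearby predictions or the rescaling. It could, but that should be minor beside the retraining noise. Open grass makes the site's own animals easy to detect, yet does nothing to stabilise the count over the remaining 2,747 km² or so.

The difference will therefore mostly show variation between training runs, probably hundreds to thousands of animals in either direction, and it could easily be negative. I would train one ensemble, run it once on the unmasked mosaic, and count the detected points inside the campsite boundary. That should give close to 100, few enough to check by eye, and I would give the park office that number as the count on the image date.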